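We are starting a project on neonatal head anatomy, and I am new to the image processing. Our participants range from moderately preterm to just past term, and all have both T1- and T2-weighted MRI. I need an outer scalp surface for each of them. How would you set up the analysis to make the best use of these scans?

Newborn scalp often stands out less clearly on T2 than on T1. That may explain why FSL Betsurf can be about twice as inaccurate when given both. Work from T1, choosing the cutoff with the greatest w0 × w1 × (m0 − m1)², where w represents voxel proportions and m mean intensities below and above it. Fill along all three planes and extract the outline. This generally rivals T1-only Betsurf overall and reduces the worst misses. Validation is sparse, so hand-trace several heads and compare both methods' average and largest errors.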